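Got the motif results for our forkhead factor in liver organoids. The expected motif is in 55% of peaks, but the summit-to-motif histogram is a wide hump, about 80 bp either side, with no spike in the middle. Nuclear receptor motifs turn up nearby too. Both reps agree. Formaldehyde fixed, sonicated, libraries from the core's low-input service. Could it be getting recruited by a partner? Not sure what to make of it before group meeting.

My best bet is direct binding with imprecise summits. A motif in 55% of peaks supports that, and nuclear receptor motifs are common at liver enhancers anyway.

1. Check the library method and insert sizes with the core. Long fragments blur summits, so if inserts exceed about 300 bp, shear to 150 to 300 bp next time. Low-input services may use on-bead tagmentation, which can favour long fragments and mix the strands. To check, plot 5′ ends around strong motifs: forward should fall left and reverse right. If they're mixed, use fragment-coverage summits now and request ligation libraries next time.
2. Replot your strongest 1,000 peaks, using the best motif match in each. Sharpening points to weak peaks or chance matches.
3. Run CentriMo on both motifs. A centred nuclear receptor motif, especially in peaks lacking the forkhead motif, would support recruitment, which partner knockdown could test.

For group meeting, I'd say that binding looks direct, but the resolution can't yet exclude a partner. ChIP-exo would sharpen it.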